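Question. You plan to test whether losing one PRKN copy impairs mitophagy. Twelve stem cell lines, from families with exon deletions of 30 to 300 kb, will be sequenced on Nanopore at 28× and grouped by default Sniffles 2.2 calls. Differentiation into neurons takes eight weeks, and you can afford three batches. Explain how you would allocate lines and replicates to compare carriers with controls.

Model answer. The groups depend on a list from which software has already removed candidates by a fixed criterion. Such criteria fail particular kinds of true case, so the errors run one way and replication cannot average them out. Fly geneticists meet this when they classify transposon excision lines by PCR product size. A line can pass as normal yet lack detectable protein, possibly through a small, distant lesion, and end up as a control.

Here the criterion is a depth filter on events over 50 kb. Defaults can call one deletion correctly while missing a larger one on the other allele. A supposed carrier could then have no working copy, exaggerating the effect of losing one.

I would therefore allocate nothing until depth had been checked, treating single-call lines as undetermined. For all twelve, I would plot binned depth across PRKN and a few flanking megabases, then rerun with `--long-del-coverage 1.5`, verifying additions against depth and junction reads. Gains must be judged from depth, since tuning and realignment may not recover them. A carrier needs normal dosage in the remaining exons and no credible second variant, including small ones. Only then would I put both groups in every batch, counting donors as replicates.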